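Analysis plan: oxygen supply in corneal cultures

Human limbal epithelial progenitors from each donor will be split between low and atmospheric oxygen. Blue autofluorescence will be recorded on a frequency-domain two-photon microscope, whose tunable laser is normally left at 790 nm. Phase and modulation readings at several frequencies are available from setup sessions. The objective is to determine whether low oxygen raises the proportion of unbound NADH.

Rationale. These progenitors contain abundant keratin, which shares NADH's emission band and image pixels. With a lifetime near 1.5 ns, it delays and demodulates the signal much as bound NADH does. A two-component model can thus fit closely while understating the unbound proportion.

Acquisition. The principal safeguard is moving excitation to 720–750 nm, because interference grows quickly from roughly 780 nm. Emission will be collected at 450–470 nm, and the 790 nm readings will be excluded. Beforehand, we will scan NADH, keratin, their mixture, limbal cells and keratin-free fibroblasts from 725 to 810 nm. Lengthening toward 1.5 ns in limbal cells but not fibroblasts will implicate keratin, and we will fix one wavelength below its onset.

Endpoint. We will compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) within donors, where a denotes amplitude and τ lifetime. The ratio a₁/a₂ will be labeled apparent.

Controls. Immunoblots will test whether oxygen alters keratin abundance. Keratin 14 silencing, against a non-targeting control, will probe residual interference. No numerical correction will be derived, since silencing may itself disturb metabolism.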